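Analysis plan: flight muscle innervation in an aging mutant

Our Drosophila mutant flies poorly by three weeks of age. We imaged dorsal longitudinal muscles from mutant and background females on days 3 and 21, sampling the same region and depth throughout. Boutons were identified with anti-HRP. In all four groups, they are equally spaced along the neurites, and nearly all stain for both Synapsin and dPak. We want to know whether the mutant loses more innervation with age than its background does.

The natural first choice is to trace the HRP channel and compare total neurite length, and that will be our analysis.

Length can mislead in aging, flight-impaired flies because HRP also labels membrane whose synapses have deteriorated. An arbor may then hold its size or grow while its boutons thin out and lose Synapsin and dPak. Our boutons, however, were found independently of those markers, retain both, and have the same spacing in every group. A micrometer of neurite therefore represents about the same number of marker-positive boutons throughout.

We will trace each stack blind to group, sum the branch lengths, and average the stacks to obtain one value per fly. We will then fit length against genotype, age and their interaction, using a two-sided test. The effect to report, with its confidence interval, is (old mutant − young mutant) − (old background − young background).

If the mutant shortens and this difference is clearly negative, we will conclude that it loses more innervation in the sampled region.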